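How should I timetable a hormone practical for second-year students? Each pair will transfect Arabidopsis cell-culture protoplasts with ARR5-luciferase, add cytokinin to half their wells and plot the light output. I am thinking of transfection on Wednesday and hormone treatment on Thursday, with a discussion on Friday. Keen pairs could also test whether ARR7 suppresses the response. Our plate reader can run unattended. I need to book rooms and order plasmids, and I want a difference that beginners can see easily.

Book two sessions on Wednesday. By Thursday the untreated wells will be brighter and the hormone response severely reduced, possibly because luciferase has built up and obscures it. Also order an ARR2 plasmid. The cells' supply of B-type response regulators limits induction, so the reporter alone gives a small response even on the first day.

1. Transfect at 09:00 with 3 µg of reporter and 0.5–2 µg of ARR2 plasmid. Make a reporter-only set too, and bring every mix to the same total DNA with empty vector. ARR2 roughly doubles the background, but increases the hormone-specific signal about sevenfold or more.

2. At 15:00, six hours after transfection, add D-luciferin to 200 µM and begin reading every five minutes.

3. At 16:00, add trans-zeatin to 1 µM in half the replicate wells and matching solvent in the others. Leave the reader running for another ten hours.

4. Have students plot both curves and subtract the area under the solvent curve from the area under the zeatin curve. That difference is their cytokinin-specific signal.

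5. Have the keen pairs test ARR7 both with and without ARR2. ARR7 blocks induction of the reporter alone but fails to do so when ARR2 is added, as do ARR4 and ARR15. Students given only the ARR2 wells would wrongly call it inactive. Supply wild-type ARR22, which inhibits under both conditions, and non-phosphorylatable ARR22 as an inactive control.

6. For wells lacking ARR2, ask them to compare the whole curves and their total areas as well. The subtracted signal is small there and can miss real inhibition.

Reserve the laboratory for Wednesday morning and from 15:00, keep the reader until Thursday morning, and use the ARR2 wells as the main demonstration in Friday's discussion.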